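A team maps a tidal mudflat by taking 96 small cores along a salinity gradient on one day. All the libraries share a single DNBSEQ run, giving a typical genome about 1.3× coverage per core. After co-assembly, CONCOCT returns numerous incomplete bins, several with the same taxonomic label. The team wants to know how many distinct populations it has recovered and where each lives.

**1. What would be wrong with reporting each bin as a population?**

It could count fragments of one genome as several organisms, while merging others. CONCOCT fits Gaussian clusters to log coverage after adding pseudocounts. With a run spread this thinly, short contigs from uncommon organisms receive few or no reads per core, so their profiles largely reflect luck and the pseudocount. Neither the instrument nor the spatial design changes that.

**2. How should the existing reads be analyzed?**

Fit a multinomial mixture, which gathers evidence from all the shallow cores.

First, retain contigs longer than about 1 kb and record x_ij, the reads on contig i from core j.

Second, form K starting groups by hierarchical clustering, with cosine distance, of the 10–30% of contigs with the most reads. Use these groups to set each genome's weight π_k and its proportions across cores, a_kj.

Third, compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space, normalizing over genomes.

Fourth, update π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, normalizing over genomes and cores respectively. Alternate this with the third step until convergence, then place each contig in its likeliest group.

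Fifth, try a range of K and keep the lowest BIC = −2 log L + K(P+1) log N, with likelihood L, P = 96 and N contigs.

Finally, assess completeness and contamination with single-copy genes, and compare taxonomy with available references. Close strains and organisms with proportional distributions may still share bins.

**3. How should a repeat survey be designed if CONCOCT must stay?**

Start with 10–20 cores of contrasting salinity at roughly 6–12×, each with its own coverage profile, accepting that very local organisms may be missed. The benefit has not appeared consistently across labs. Check it by simulating the same total output over 5, 10, 20, 40 and 80 cores and comparing precision, recall and adjusted Rand index.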